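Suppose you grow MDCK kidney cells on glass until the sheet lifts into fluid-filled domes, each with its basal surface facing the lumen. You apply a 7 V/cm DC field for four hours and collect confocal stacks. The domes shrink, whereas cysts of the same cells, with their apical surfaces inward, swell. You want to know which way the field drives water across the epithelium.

It is tempting to answer basal to apical. But the field also makes the surrounding sheet crawl, probably breaking each dome's rim, and that can reverse the volume response. Stall this electrotaxis with the PI3K inhibitor LY294002, titrating around 25 µM, since excess reverses migration. Measure motion around every dome, and compare only stationary ones with drug-treated shams. Expect those domes to inflate. The field appears to fill the lumen whichever surface faces it. That rests on one cell line and one inhibitor, so check that shrinkage becomes swelling as local speed falls.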